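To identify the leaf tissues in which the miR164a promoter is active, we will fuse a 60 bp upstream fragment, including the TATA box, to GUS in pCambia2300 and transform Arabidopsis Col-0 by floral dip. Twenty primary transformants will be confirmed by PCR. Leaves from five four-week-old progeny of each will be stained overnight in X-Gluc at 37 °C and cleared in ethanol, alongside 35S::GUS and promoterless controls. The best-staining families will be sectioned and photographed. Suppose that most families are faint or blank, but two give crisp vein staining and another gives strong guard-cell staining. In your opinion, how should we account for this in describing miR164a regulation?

Let's start with what we have put in front of GUS. Sixty base pairs including a TATA box is essentially a minimal promoter. It can start transcription, but has little room for tissue-specific elements and will respond to nearby enhancers. Floral dip places it at a different site in each transformant, so we have effectively built an enhancer trap. Could neighbouring DNA supply an entire pattern? With so little activity of its own, easily. A pattern encoded by the fragment should recur across independent families at varying strengths, whereas we have mostly blanks and three exceptions that disagree. Staining siblings only repeats the same insertions, and picking the best families selects for this artefact.

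Next, the vector does more than carry the construct. In pCambia2300, a strong 35S promoter drives the kanamycin marker, and its enhancer can activate a neighbouring minimal promoter, often visibly in veins. So even two matching vein families are weak evidence. A blank promoterless control would not clear them, because it lacks the TATA box through which an enhancer would act.

Then we have the staining. X-Gluc enters unevenly through the cuticle and cut petiole, the intermediate can diffuse during overnight incubation, and ethanol clearing makes faint deposits conspicuous. These effects could favour veins or stomata, but are unlikely to produce strong, different patterns by family under identical handling. Even staining of 35S::GUS leaves would largely settle that.

We should therefore report that the fragment gave no reproducible tissue pattern, and that the three families most likely reflect insertion-site enhancers, possibly with a 35S contribution. We should not describe miR164a as vein- or guard-cell-regulated from them. To locate its activity, we should use roughly 2 kb of upstream sequence in a vector without a nearby 35S enhancer, require agreement across independent lines, and confirm by in situ hybridization.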